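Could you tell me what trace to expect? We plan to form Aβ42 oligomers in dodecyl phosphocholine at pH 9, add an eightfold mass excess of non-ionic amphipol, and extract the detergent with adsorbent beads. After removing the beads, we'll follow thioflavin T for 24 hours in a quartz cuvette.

Stray beads scattering light would be the usual concern, but you are taking them out.

Your plan resembles a troublesome one, in that a probe must find its site amid material that could cover it, and a covered target looks absent. When amphipol meets Aβ42 monomer, fibrils can grow abundantly with little fluorescence, possibly under a polymer coat. Nobody should claim inhibition there without images.

For that to mislead, though, there must be fibrils to hide. Your oligomers are assembled before the polymer arrives, and under these conditions it keeps them fibril-free. We know that from microscopy, as the dye hardly tells the two routes apart.

Expect no significant rise over the day. Keep your order of oligomers, polymer and then beads, subtract your usual blank, and run it as planned.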